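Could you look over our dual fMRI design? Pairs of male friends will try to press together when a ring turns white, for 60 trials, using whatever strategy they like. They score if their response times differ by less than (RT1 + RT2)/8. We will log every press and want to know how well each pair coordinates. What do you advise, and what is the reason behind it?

Counting wins is customary, but racing often wins, and delaying widens the margin. The widening is plain arithmetic. Why racing wins is unsettled: fast reactions may simply be alike, or friends may be coordinating on speed.

Labs report differing results, so inspect your own pilot's response times and raw gaps. If racing is frequent and often successful, try smoothly tightening the margin for fast presses and warning that speed makes scoring harder, keeping the formula secret. The benefit is unproven, so pilot again. Otherwise, keep your rule. Either way, report gaps and times beside wins.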